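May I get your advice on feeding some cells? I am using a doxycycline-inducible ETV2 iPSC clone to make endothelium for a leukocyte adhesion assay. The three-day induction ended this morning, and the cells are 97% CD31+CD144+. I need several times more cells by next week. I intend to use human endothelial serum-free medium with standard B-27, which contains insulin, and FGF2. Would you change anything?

Your feeding plan is fine. Insulin is a concern while ETV2 is converting pluripotent cells, when it can lower the endothelial fraction and a dense culture in plain DMEM/F12 is preferable. Your cells have finished that stage at high purity, so ordinary supplemented growth medium is appropriate.

Replate them today on collagen IV at about 30,000 cells/cm². Use your endothelial medium with 2% B-27 and 20 ng/mL FGF2. There is no reason to buy insulin-free supplement or to sort. Count the cells after two days and passage them as they fill the dish. A severalfold increase by next week is realistic, although growth slows with time.

Outcomes with these cells are not consistent across laboratories, so repeat the CD31 and CD144 stain before the assay and inspect the monolayer for uniform cobblestone morphology. Confirm acetylated LDL uptake and cord formation as well. Because you are studying leukocyte adhesion, pay particular attention to whether TNF-α raises ICAM1 relative to an untreated well.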